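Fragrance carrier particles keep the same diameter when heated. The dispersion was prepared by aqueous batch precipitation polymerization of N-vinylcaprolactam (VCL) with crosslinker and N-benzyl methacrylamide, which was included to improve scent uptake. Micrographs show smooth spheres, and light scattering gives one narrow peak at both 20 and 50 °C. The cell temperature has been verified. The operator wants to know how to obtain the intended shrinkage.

Check that the particles contain VCL before reducing crosslinker or extending the temperature range. Neither adjustment will reveal a shell that never formed. A fast comonomer with hydrophobic groups near the backbone can make uniform particles largely by itself. Short-spacer pyrazole methacrylamides can do so near 15 mol%, but for this monomer it is only a possibility to test, with no established threshold.

**Diagnosis.** Run proton NMR on dialyzed, dried, weighed particles in deuterated chloroform. Include a known amount of a standard with peaks clear of the sample's, since benzyl benzoate would overlap the aromatic signals here. Find comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard), using integrals I and proton counts H. Disregarding crosslinker, estimate VCL moles as v = (sample grams − n × comonomer molar mass)/139.2. If n/(n + v) approaches one and poly(VCL) signals are lacking, VCL was excluded.

**Remedy.** Try a longer-spacer methacrylate, reduce the loading, or withhold comonomer for the first three minutes of polymerization. A delay may leave some enrichment, so recheck composition, shape and reversible shrinkage.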